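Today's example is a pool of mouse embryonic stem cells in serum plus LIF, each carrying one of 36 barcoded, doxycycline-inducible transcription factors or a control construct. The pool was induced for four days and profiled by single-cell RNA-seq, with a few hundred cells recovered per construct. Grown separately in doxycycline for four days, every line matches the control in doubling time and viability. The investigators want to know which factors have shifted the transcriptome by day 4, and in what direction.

Before we score a pooled screen, we ask whether the cells we care about could have gone missing. In serum plus LIF, that happens when a factor pushes cells hard out of pluripotency. Their expression changes within a day, after which they divide less and die more while their undifferentiated neighbors keep multiplying. A screen for such factors needs a harvest at about 24 hours, because later samples selectively lose the strongest hits.

Now look at how these lines behave in doxycycline. They all grow and survive like the control for the full four days. Relative representation follows roughly exp(−Δr × t), where Δr is the net growth deficit and t is time. Here Δr is about zero, so each line keeps its share. The day 4 sample suits the question, and we analyze it as usual.

First, assign cells to constructs by barcode, apply routine quality filters, and normalize the counts. Second, remove the 36 screened genes from the matrix, so that overexpression itself cannot count as a response. Third, compute about 50 principal components and locate the centroid of the control cells.

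Fourth, measure each cell's distance d from that centroid and calculate (d − mean)/SD, taking the mean and standard deviation from the controls' own distances. Fifth, compare each factor's scores with the control scores by a Mann–Whitney test, and call hits at an adjusted P below 0.01.

Sixth, repeat the scoring with pluripotency genes and with lineage gene sets. A distance has no direction, so inspect which genes went up and which went down. Finally, report each score with the number of cells behind it.

That table answers what the investigators asked, and they have no reason to repeat the experiment with an earlier harvest.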